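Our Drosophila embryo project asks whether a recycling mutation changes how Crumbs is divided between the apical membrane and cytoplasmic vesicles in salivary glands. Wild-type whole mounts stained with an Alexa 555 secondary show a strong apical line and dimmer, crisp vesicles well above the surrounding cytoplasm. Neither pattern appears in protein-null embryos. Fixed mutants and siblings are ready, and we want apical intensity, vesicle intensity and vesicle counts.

Use the conjugated secondary as usual. Detection needs amplifying when a relevant pool is invisible in wild type, because a mutant cannot then be seen to lose it. Here the vesicles are already clear and depend on Crumbs being present. Peroxidase-driven tyramide deposition would make them harder to resolve and their intensities nonlinear.

1. Process mutants and siblings together, using the same reagent mixes, so that batch differences do not resemble a phenotype. Include null and no-primary embryos to measure nonspecific signal.
2. Rehydrate if necessary, then block for an hour in PBS with 0.1% Triton X-100 and 5% normal serum to improve access and limit sticking.
3. Incubate overnight at 4°C in primary at the established dilution, since it already reveals both pools.
4. Wash four times for 15 minutes in PBS with Triton to clear unbound antibody.
5. Apply the Alexa 555 secondary at its established dilution for two hours at room temperature, shielding it from light to protect the dye. Wash again and mount in antifade.
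6. Set the confocal so that the brightest apical membrane remains unsaturated while vesicles stay visible. Hold those settings across genotypes so that intensities can be compared.
7. Collect stacks through whole cells in stage-matched glands at similar depths, because both age and depth affect brightness.
8. With genotypes concealed, outline apical membrane and cytoplasm separately, subtract background, and count vesicles using one threshold rule. A whole-cell average could conceal redistribution.
9. Summarize each measurement per embryo before comparing genotypes, since cells within an embryo are not independent.
10. Confirm that wild-type vesicles remain visible in each batch. As long as they do, their disappearance in mutants can be read as a reduction in that pool.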